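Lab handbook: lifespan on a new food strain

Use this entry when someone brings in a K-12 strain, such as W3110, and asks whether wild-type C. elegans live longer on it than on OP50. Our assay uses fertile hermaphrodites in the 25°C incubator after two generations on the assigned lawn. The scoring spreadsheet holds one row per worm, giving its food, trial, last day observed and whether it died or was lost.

Most people reach for logrank first. Here it can overlook a gain of a day or two, because food mainly affects the first ten adult days and later deaths erode the contrast.

1. **Name generalized Wilcoxon as primary beforehand.** It emphasizes the ages when diet usually acts.
2. **Run foods together, ideally in five or more trials.** This separates diet from batch variation.
3. **Use `survdiff(Surv(day, dead) ~ food + strata(trial), rho = 1)`.** Correct for multiple comparisons when testing several foods, to limit false positives.
4. **Also report `rho = 0`.** This is logrank, which better detects proportional or late effects. Never select the smaller p-value.
5. **Give the Kaplan-Meier mean difference, its confidence interval and the age at 75% mortality.** Logrank p-values and hazard ratios cannot cap the days gained.
6. **Plot trial-averaged −ln(1 − deaths/number at risk) by day on a log axis.** The expected timing rests on one laboratory's work, so look for a recurring early gap that closes. Call this reduced early mortality, since slower aging remains unproven.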